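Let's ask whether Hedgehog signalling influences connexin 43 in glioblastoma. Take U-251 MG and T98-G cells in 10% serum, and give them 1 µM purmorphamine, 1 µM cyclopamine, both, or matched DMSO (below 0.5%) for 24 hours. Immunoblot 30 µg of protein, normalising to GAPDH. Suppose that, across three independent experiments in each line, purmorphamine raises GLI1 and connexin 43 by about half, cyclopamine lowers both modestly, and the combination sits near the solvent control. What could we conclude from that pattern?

Let's follow a cell through the day. It stays in serum while the drugs reach Smoothened, which purmorphamine activates and cyclopamine inhibits. GLI-dependent transcription shifts over hours, and because connexin 43 turns over within a few hours, its abundance has time to follow. The drugs remain present until harvest, so we should still be measuring the treated state.

Could the cell simply be getting sick? Injury might lower both proteins under cyclopamine, but that drug's nonspecific toxicity is mainly a concern at roughly 10 µM and above. We are using 1 µM, with serum reducing the free concentration, and 1 µM purmorphamine is also an ordinary signalling dose. Moreover, cells given both drugs carry the greatest chemical burden yet resemble the matched solvent control. Toxicity would need two opposing injuries that happen to cancel for both proteins, whereas opposition at Smoothened predicts this directly.

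We might also wonder whether a cell growing in 10% serum can respond well, since cycling cells often lack the primary cilia that support Hedgehog signalling. That could limit the effect and would complicate a negative result. Here, however, GLI1 moves in the expected direction with each drug, giving us evidence of a modest response under these very conditions.

We can reasonably conclude that Smoothened-dependent Hedgehog signalling positively influences connexin 43 protein abundance in both lines, with the cyclopamine decrease suggesting some basal activity. The pattern does not tell us whether GLI1 acts directly on the connexin 43 gene or whether gap junction coupling increases. GLI1 knockdown with promoter analysis, and a dye transfer assay, would address those next questions.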